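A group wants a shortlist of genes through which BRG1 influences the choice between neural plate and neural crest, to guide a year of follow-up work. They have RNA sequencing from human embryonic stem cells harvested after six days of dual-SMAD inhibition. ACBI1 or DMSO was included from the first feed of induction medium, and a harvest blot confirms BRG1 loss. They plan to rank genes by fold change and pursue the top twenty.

The ranking can reveal fate genes only if treatment reached the fate decision. Consider how a bulk measurement arises. For one gene, expression is approximately

E = fC + (1 − f)N,

where f is the crest fraction, and C and N are expression in crest and other cells. Treatment can change f, or change expression within a cell type. A long gene list can therefore appear even when fate has not shifted.

Now suppose f depends on chromatin around the cue, at time zero. In a simple model, dosing L hours earlier leaves a BRG1 fraction of

B(0) = exp(−kL),

where k is the degradation rate. Here L = 0, so B(0) = 1 however large k is. Chromatin may also lag behind protein loss. Which delay matters is unresolved, but a harvest blot excludes neither. Dosing from induction can leave crest and dorsal markers at control levels, so this ranking may omit the very genes wanted.

The shortlist needs new samples:

1. Give 0.5 µM ACBI1 or matched DMSO in pluripotency medium 24 hours before induction. This is the decisive change.
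2. On day 0, verify BRG1 loss and retained OCT4 and NANOG, then induce, supplying fresh compound daily.
3. Alongside, start other wells on days 0, 1, 2 or 3 and treat until harvest. Separately, wash pretreated wells out on those days and verify BRG1 recovery.
4. On days 6 and 9, count NGFR-positive cells lacking SOX2 and PAX6, and measure PAX3 and MSX1.
5. Sequence replicated vehicle, pretreated and day 0 start cultures. Prioritize changes that accompany the fate shift, including early samples to help separate candidate drivers from crest markers.
6. Check candidates with SMARCA4 knockdown begun 72 hours before induction, since ACBI1 also removes SMARCA2 and PBRM1.

These timings rest on one line and protocol, and step 3 checks them in the group's own cells.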